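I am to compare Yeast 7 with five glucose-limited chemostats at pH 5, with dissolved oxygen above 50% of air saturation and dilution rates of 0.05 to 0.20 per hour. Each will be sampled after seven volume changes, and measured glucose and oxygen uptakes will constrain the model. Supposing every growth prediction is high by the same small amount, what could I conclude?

Incomplete settling would be the obvious objection, but seven volume changes should be ample.

I would be tempted to absorb the error in a fitted parameter. That can hide a faulty network, because an optimizer denied its usual route will take any unreal one available. In Yeast 7, a loop through the unsupported aspartate transporter r_1117 inflates growth, and calls for a block before any tuning.

But that inflation shows up when glucose is plentiful relative to oxygen. My cultures will have oxygen to spare, with glucose alone limiting growth, which is where adjusting maintenance is reasonable.

So I could read a uniform offset as consistent with an underestimated maintenance cost. I'll fit ATP maintenance as usual, check slope and residuals, and report the value for glucose-limited growth.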